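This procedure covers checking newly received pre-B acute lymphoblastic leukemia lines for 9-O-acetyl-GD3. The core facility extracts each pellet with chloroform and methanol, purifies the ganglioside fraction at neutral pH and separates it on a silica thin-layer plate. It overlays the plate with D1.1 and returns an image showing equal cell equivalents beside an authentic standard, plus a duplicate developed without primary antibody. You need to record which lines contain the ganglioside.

D1.1 recognizes a glycan, and similar sugars can occur on proteins. That matters in stained cells and in pre-B leukemia lysates, where blots show many bands, including one near 75 kDa and another near 100 kDa attributed to sialylated nucleolin. These samples, however, are purified gangliosides separated on silica. The proteins have been removed, so read the overlay in the usual way.

1. Confirm that the standard gives a clear band, because this shows that the antibody and detection reagents worked.

2. Inspect the duplicate without primary antibody, because any signal there comes from the detection system.

3. Score a line as positive when it has an antibody-dependent band migrating with the standard. Mobility and binding together support the assignment. A close doublet is acceptable, since ceramide differences affect migration.

4. Compare intensities only within one unsaturated plate, because development varies between runs.

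5. Enter each result as 9-O-acetyl-GD3 detected or not detected, since very small amounts may be missed. No protein controls are needed for this conclusion.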